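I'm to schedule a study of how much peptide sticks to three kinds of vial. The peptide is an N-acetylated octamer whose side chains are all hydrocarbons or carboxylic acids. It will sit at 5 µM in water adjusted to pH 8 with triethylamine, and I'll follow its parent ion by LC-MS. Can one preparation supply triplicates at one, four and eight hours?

I'd be reading every fall in one signal as physical loss, after hours in a reagent. Whenever handling converts an analyte into something else, that conversion gets counted as loss too.

Triethylamine invites the thought, because even distilled material can hold acetaldehyde, which adds 26 Da to a free N-terminus. That would exaggerate sticking, and I would normally prevent it by pretreating the base with n-propylamine.

However, the condensation needs an amine on the peptide. This N-terminus is capped as an amide, and none of the side chains offers one. Waiting longer cannot supply the missing group. I'll use ordinary triethylamine, divide one preparation among the vials, and take triplicates at all three times.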